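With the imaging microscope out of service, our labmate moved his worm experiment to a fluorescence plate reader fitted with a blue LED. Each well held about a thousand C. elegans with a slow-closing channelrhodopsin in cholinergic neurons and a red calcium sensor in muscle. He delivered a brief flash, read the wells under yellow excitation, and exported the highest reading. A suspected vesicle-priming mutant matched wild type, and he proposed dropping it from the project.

He should keep the strain for now. A plate reader sums the same muscle signal as a camera, and that signal can peak normally despite badly impaired priming, probably through increased muscle excitability. The weakness emerges as premature fading during prolonged drive. His flash cannot supply that drive, because yellow light closes the slow channelrhodopsin.

The repeat needs a baseline followed by about two minutes of maintained blue light, with readings throughout, in three or more independent replicates. He should remove the LED's offset and make sure retinal-free wells stay flat. He can then divide each ΔF trace by its own maximum and subtract the wild-type curve from the mutant curve. Negative values after about 20–25 seconds suggest fatigue.

For a single number, he can average the scaled trace over 90–120 seconds. Neither this score nor its timing is established on his reader, so he should settle the window with a known release mutant and retest it on fresh wells. The exported maxima remain useful for spotting weak responses.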